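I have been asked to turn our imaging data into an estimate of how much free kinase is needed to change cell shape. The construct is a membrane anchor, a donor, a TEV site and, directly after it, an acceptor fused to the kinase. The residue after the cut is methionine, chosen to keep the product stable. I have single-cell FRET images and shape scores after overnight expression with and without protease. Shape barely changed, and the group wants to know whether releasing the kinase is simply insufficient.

Before I say anything about the kinase, I need to know whether it was released. Overnight co-expression does not guarantee that. The folded acceptor probably restricts access to the site, so even a glycine version could stay mostly intact. Methionine at P1′ is tolerated in vitro, but on top of poor access it could leave almost everything on the membrane.

I will start by calculating FRET efficiency E for each cell, corrected for bleed-through and direct acceptor excitation. Then R = E(with protease)/E(without protease), and the cleaved fraction is roughly 1 − R. I will read a large R as uncut substrate unless something, such as a blot, shows otherwise.

Next I need a protease plasmid titration, including a glycine version. If R keeps dropping with dose and scatters widely, cleavage has not plateaued. With first-order kinetics, a variant with relative rate f leaves R^f. If glycine left half uncut and methionine were ten times slower, over nine tenths would remain, and our shape scores would say little about free kinase.

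The repair I would request is glycine at P1′ followed by a charged spacer of about ten residues, such as FLAG. I will compare old and new constructs at the same subsaturating dose, where differences remain visible.

The product also has to survive, so I will follow the calibrated donor-to-acceptor ratio. A climb from one toward two would suggest loss of the released fragment, which I can probe with a proteasome inhibitor. The spacer may prevent that loss too. Evidence for the degradation route is preliminary, and it is unclear whether spacer charge or length matters, so our fusion needs its own check.

Once a modest dose gives R near zero, little scatter and a ratio near one, we can repeat the shape measurements and relate them to released kinase.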